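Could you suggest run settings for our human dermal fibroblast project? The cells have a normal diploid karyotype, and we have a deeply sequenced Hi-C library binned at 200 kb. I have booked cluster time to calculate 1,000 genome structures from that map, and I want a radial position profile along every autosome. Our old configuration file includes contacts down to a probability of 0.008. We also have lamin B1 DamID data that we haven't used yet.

Take the interchromosomal cutoff down to about 0.002, independently of the intrachromosomal setting. Your old value omits a multitude of infrequent contacts that together hold chromosomes in their proper places, so profiles can be wrong despite an excellent fit. Include them even though the rarest will occupy just two structures apiece. Add them progressively, strongest first, alternating assignment and optimization until each round converges. Since the recommendation comes from simulations without ligation noise, hold back your DamID initially and check that regions with high signal lie toward the periphery.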